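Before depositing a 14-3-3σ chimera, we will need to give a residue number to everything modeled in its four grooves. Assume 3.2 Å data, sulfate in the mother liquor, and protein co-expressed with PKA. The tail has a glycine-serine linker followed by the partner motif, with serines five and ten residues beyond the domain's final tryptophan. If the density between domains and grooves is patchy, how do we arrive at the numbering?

The numbering follows from what the map records and from how far a chain can stretch.

First, a pocket peak does not identify a residue. At this resolution phosphate and sulfate look alike, and a backbone tube may fit in either direction. The linker can also occupy a neighboring groove backwards, with an apparently phosphorylated serine in the pocket, although only one low-resolution structure attests to this. Numbering copied from a known complex would then misstate both identity and direction.

Second, calculated phases carry the model's assumptions into the map. We therefore begin with a map calculated without peptide.

Third, each tail is covalently attached to a domain whose numbering is secure. We set the conserved C-terminal tryptophan to zero and count outwards along the density. Tails often cross to another dimer, so symmetry mates must be included. The four grooves need separate answers, and some may hold only sulfate.

Fourth, consecutive alpha carbons are about 3.8 Å apart. A path of n such steps cannot span more than their sum, so the distance d from the tryptophan's alpha carbon obeys d ≤ 3.8 × n Å. Serine five is limited to 19 Å and serine ten to 38 Å. A distance between these values excludes five for that tail. Below 19 Å both survive, since the inequality sets no minimum and a tether can loop.

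Fifth, surviving candidates can be compared fairly only under equal treatment. Across patchy density, we refine each one forwards and backwards with identical settings and compare omit maps.

If ten binds forwards, we keep it. Otherwise we locate phosphates by mass spectrometry. Missing phosphate at ten calls first for better phosphorylation. Linker phosphate suggests trying serine replacement, and its absence calls for retracing and trying sulfate-free crystallization.

We deposit the numbering that the tracing supports and annotate any unresolved groove as ambiguous.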